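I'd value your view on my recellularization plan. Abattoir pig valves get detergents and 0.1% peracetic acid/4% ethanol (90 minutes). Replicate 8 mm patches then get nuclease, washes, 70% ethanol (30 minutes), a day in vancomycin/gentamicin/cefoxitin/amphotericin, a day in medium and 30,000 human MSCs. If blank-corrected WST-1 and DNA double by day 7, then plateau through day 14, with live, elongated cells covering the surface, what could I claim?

WST-1 reports metabolic activity, DNA tracks cell number, and imaging shows what is alive and where. With the blanks subtracted, a doubling in both assays points to about twice as many cells, since cells merely working harder wouldn't double the DNA.

The plateau makes sense too. An 8 mm patch has a face of about 0.5 cm², so you're seeding roughly 60,000 cells per cm². That is dense for MSCs, and even if only some attach, about one doubling could fill the surface.

Since this is abattoir tissue, I do wonder about surviving bacteria or fungi, which can also reduce WST-1 and contribute DNA. They would have to get through detergents, peracetic acid, 70% ethanol and a broad antibacterial and antifungal cocktail, and the peracetic acid attacks the spores that ethanol misses. Then they would have to mimic your result. Microbes growing in rich medium at 37 °C would generally multiply by orders of magnitude within days, producing cloudy medium or visible colonies and damaging the MSCs. A single doubling followed by a stable week under a healthy cell layer doesn't fit that, so I'd put the signal down to the MSCs.

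You could claim that the decellularized, decontaminated patches are cytocompatible in vitro. They support human MSC attachment and spreading, roughly twofold expansion by day 7, and a viable covering layer maintained through day 14, with a plateau consistent with confluence. I'd describe that as successful surface recellularization.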